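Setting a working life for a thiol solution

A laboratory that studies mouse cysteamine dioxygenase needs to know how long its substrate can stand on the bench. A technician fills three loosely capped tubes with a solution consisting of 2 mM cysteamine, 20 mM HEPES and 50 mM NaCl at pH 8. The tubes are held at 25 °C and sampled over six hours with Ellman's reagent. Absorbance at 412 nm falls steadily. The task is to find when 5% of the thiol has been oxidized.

Cysteamine oxidation rates need special care when ferrous mouse ADO is the catalyst. Concentrated glycerol can accelerate that reaction about sevenfold at low substrate levels, apparently by changing how cysteamine binds the enzyme's iron, so plain buffer understates the attainable rate. These tubes, however, contain no enzyme. Their thiol is lost through ordinary air oxidation, mainly to the disulfide, and there is no active site for glycerol to influence. The right medium is the buffer in which the solution will actually stand.

Analyze the readings as they are. Subtract the reagent blank and convert absorbance to concentration with fresh thiol standards. Plot the natural logarithm of concentration against time for each tube. If the plot is straight, its slope is −k, and the time to 5% loss is −ln(0.95)/k, or about 0.051/k. If it curves, read the crossing time directly from closely spaced early samples. Set the working life somewhat below the shortest estimate, and recheck it when reagent lots change, since trace metals speed thiol oxidation.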